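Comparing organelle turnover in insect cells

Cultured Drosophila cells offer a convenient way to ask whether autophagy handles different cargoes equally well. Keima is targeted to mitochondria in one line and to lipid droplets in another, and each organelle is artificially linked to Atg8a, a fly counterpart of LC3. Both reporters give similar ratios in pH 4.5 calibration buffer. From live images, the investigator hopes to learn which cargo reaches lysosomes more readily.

Agreement in buffer does not guarantee equal detection in cells. An influx of lipid can leave lysosomes less acidic, so a threshold suited to mitochondria may make droplets seem the poorer cargo.

Detection should therefore be calibrated against position. Record tagged Lamp1 and a neutral lipid stain in separate channels, and identify fully enclosed droplets in z-stacks. Call a droplet positive when its background-corrected I560/I440 exceeds the 99th percentile in neutralized cells. For induced and control cultures separately, let s, b, and p be the positive fractions of enclosed, free, and total droplets. The lysosomal share is (p − b)/(s − b). Where s and b nearly coincide, count enclosures instead. Score mitochondria against Lamp1 likewise.

Lipid may also depart by lysosomal exocytosis, further biasing the comparison. Examine surface Lamp1 on intact cells, and measure cellular and released triglyceride after about six hours in serum-free medium.

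Support comes chiefly from synthetic tethers and uncalibrated dyes, and may not carry over to flies. Consistently high s shows that thresholding suffices.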